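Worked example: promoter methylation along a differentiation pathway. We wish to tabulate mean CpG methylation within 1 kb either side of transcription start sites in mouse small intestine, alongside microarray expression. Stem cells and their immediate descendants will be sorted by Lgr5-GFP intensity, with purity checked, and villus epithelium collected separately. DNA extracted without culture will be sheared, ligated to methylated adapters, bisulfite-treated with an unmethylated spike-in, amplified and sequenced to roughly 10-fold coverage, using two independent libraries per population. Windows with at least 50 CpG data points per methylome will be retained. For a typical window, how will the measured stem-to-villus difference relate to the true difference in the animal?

Tenfold coverage sounds thin enough to hide a difference, but the relevant quantity is the information across the window. A 2 kb promoter contains roughly 30 to 150 CpGs, giving hundreds of calls or more from perhaps 100 to 200 fragments. Allowing for correlation within fragments, the standard error of a difference is roughly one or two percentage points for a mostly unmethylated promoter, and nearer five at intermediate methylation. Windows just passing your cutoff will be noisier, but this scatters estimates without pulling them towards zero.

Averaging does dilute local changes: a 50-point shift affecting a tenth of the CpGs appears as five points. However, that is also the true change in the window mean, which is what you set out to tabulate.

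I would also consider non-epithelial cells in the unsorted villus preparation. If lymphocytes contributed 10% of its DNA, a promoter differing by 80 points between lineages would shift by eight. That matters at some lineage-specific genes, but most promoters have similar methylation in both, so the typical effect is negligible.

For a typical window, the measured difference should therefore match the true difference in the animal to within a few percentage points, without appreciable systematic compression or inflation. Both will probably be close to zero, since most promoters retain their methylation state even when expression changes. You can read similar values as real similarity in mean promoter methylation, while leaving open changes at individual CpGs or distal enhancers.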